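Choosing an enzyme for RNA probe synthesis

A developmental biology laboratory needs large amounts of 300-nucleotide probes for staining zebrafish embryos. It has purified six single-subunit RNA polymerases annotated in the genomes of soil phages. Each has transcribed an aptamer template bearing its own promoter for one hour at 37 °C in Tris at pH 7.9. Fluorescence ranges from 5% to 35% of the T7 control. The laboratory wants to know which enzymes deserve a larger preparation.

The customary approach ranks all enzymes in T7 buffer, but this confounds their capacity with their tolerance of T7's conditions. Some phage polymerases peak sharply near pH 6.5, and standard buffer can understate their output roughly two- to sixfold. Even pH 7.0 may reveal little of the gain.

Therefore, run every candidate and T7 at both pH 6.5 and 7.5 before choosing. Use 40 mM MES and HEPES respectively, since Tris buffers poorly below 7. Check pH at 37 °C with NTPs and magnesium present. Titrate weak but active enzymes from pH 6 to 9 in half-unit steps.

Because pH also affects the aptamer, dilute finished reactions into one neutral dye buffer. Subtract blanks and divide each enzyme's best signal by T7's best. Then make the actual probe with the leaders and multiply purified RNA mass by the full-length fraction on a denaturing gel.

Evidence for acidic optima is limited, and their frequency is unknown. The added condition shows whether these particular enzymes benefit.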